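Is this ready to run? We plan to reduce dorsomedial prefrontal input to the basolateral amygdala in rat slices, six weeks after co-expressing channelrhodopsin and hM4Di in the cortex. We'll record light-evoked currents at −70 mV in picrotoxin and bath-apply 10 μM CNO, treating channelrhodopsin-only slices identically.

Best answer: You're applying a designer receptor's ligand to axon terminals, so it's fair to ask where your expectation comes from. Trouble arises when an effect known from cell bodies is simply assumed to hold at release sites. The usually excitatory hM3Dq, for example, can reduce ventromedial prefrontal transmission to the amygdala by about a third. That effect is unexplained and reports are mixed, so people using terminal hM3Dq should measure its direction at their own synapse.

Your receptor, however, is hM4Di, which is known to inhibit at the terminals of this very projection in slices. You aren't borrowing anything from cell bodies, so go ahead as written. Take five stable baseline minutes, add CNO and average the final five, expecting to lose roughly two-thirds of the current.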